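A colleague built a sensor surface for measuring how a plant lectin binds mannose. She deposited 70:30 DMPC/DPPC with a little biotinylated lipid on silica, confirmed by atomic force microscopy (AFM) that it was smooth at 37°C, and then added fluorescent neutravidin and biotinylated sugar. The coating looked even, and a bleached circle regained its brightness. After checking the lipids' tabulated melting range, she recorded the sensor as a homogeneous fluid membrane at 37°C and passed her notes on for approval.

Repeat the AFM with the protein on the membrane. She should capture fields about 3 µm across at 37°C, couple neutravidin in the liquid cell at the sensor's normal coverage, and reimage after roughly an hour. Her mixture is only about six degrees past melting, where this attachment can apparently bring out gel domains. Her original scan came before the step that could change the answer.

The optical checks cannot fill that gap, since submicroscopic islands in continuous fluid allow both even brightness and total recovery. Recovery speed is more telling. She should compare the sensor and adjacent compositions with pure DMPC, all equally anchored and coated on silica at 37°C. For a quick, uniform circular bleach, D is 0.224 times the squared radius divided by the half-time. A small but repeatable deficit points to obstacles.

Because the evidence for gel is narrow and indirect, she should exclude protein aggregates by scanning coated DMPC and trying a warming and cooling cycle. Approval of “homogeneous” should wait. If domains emerge, she should move well into the DMPC-rich range where D levels off.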